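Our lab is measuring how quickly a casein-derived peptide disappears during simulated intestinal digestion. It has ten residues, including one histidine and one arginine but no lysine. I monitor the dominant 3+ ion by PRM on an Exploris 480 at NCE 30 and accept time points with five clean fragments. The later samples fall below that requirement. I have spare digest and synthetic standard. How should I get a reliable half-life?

Fragment signals arise when collisions and mobile protons break the backbone, so your last usable time point depends partly on collision energy. Your ion carries three protons but has only two basic side chains. The extra proton probably makes cleavage so easy that NCE 30 destroys useful long fragments.

Fix that before fitting. The optimum may lie in the mid-teens, roughly half your setting and perhaps ten units below the 2+ optimum, although that spacing is poorly established. Do not stop in the low twenties to protect your five fragments, because all five can be plentiful lower down.

Infuse the standard and scan NCE 4 to 42 in steps of 2, with five scans each in random order. Average the repeats, exclude precursor-derived ions and fragments under three residues, and pick the energy giving the greatest absolute fifth-ranked intensity. Check that it declines on either side, and accept any surviving precursor.

Then record a new reference spectrum, recalibrate and rerun every time point. If the decay is first order, fit its rate constant k and report ln(2)/k.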